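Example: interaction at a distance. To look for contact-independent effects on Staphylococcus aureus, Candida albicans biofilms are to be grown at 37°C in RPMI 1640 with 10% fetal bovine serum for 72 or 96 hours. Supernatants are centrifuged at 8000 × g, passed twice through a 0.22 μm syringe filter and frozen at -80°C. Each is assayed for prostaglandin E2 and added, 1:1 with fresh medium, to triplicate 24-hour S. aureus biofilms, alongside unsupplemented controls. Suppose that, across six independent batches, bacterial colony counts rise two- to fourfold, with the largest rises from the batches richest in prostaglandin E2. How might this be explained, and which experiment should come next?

The likely explanation is that Candida releases a soluble factor that promotes S. aureus biofilm growth, with prostaglandin E2 the leading candidate. The next experiment should remove that molecule and then restore it.

Could carried-over fungal cells be responsible? Yeast cells are roughly 4 to 6 μm across and hyphae about 2 μm wide, around ten or more times the pore size. They would have to escape centrifugation and two filtrations in batch after batch, which is not credible. The effect can be treated as contact-independent.

The correlation alone does not identify the factor, because denser or older biofilms may release more of many products. Split each supernatant into untreated, mock-depleted and antibody-depleted portions, confirm removal by assay, and add purified prostaglandin E2 back to some of the depleted material at its original concentration. Also test the same concentration in fresh medium. If depletion removes the two- to fourfold rise and add-back restores it, prostaglandin E2 is the mediator. If the rise survives depletion, fractionate the supernatant to find the active component.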